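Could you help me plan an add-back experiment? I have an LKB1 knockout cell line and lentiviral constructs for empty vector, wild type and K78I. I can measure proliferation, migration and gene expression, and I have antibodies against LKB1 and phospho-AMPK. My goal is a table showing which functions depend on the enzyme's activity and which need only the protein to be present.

Most people would run those three constructs and list everything K78I rescues as kinase-independent. That tends to overcount scaffolding functions, because K78I is reported to have about 10% activity, which can restore transcription even when growth looks null.

Add D194A as your inactive control, and match protein levels across the LKB1 lines. Compare each line's phospho-AMPK with empty vector, since residual activity may vary with substrate and expression. Include wild-type lysate diluted into knockout lysate to 20%, 10% and 5%. A blank mutant lane tells you little if those standards are also blank.

Score each function as (mutant − empty vector)/(wild type − empty vector), using log expression for genes that wild type clearly shifts. Responses can saturate, so this score does not measure enzyme activity.

Give your table three categories. Rescue by both mutants supports kinase independence, rescue by K78I alone suggests that little activity is needed, and rescue by neither suggests that more is needed. Before interpreting any failure, verify that the mutant localizes correctly and binds STRAD and MO25.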